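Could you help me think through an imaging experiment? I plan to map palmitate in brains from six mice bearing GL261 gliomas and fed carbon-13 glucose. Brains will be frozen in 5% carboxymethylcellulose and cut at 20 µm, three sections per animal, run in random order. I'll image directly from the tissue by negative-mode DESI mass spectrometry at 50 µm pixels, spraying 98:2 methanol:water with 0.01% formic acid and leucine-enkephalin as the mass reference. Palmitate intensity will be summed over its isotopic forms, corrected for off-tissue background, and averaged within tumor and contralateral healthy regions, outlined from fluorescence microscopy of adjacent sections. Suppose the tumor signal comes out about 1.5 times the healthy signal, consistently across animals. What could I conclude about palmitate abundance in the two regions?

A pixel 50 µm square and 20 µm deep contains about 50 ng of tissue. In healthy brain, that means roughly 5 ng of lipid, including a few picomoles of phospholipid, against perhaps 5–25 femtomoles of free palmitate. Palmitate is therefore a minor component competing for extraction, droplet surface and charge during a fraction of a second of spraying. Its signal depends on its surroundings as well as its concentration.

Those surroundings differ substantially. Healthy brain contains abundant myelin and synaptic membrane, whereas glioma has different lipids and more water, blood and sometimes necrosis. A response per molecule only 50% higher in tumor would explain the entire result, and differences of roughly twofold between tissue types are plausible in DESI. This bias would repeat in every mouse. Off-tissue subtraction removes additive background but cannot correct it, and leucine-enkephalin corrects the mass axis without tracking palmitate extraction or ionization. Summing isotopic forms properly accounts for labeling, but all those forms share the same bias.

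Pool size also matters. The ion at m/z 255 and its labeled forms mainly report free palmitate, while esterified palmitate is roughly a hundred times more plentiful. Hydrolysis of just 0.5% of that reserve could raise the free pool by half. Ischemic lipolysis begins within seconds to minutes, comparable to the time needed to remove and freeze a brain, and need not proceed equally in both regions.

The supported conclusion is that tumor gives 1.5 times the palmitate ion signal. Its true concentration could be higher, equal or even lower. Deciding requires rapidly frozen, dissected regions extracted with an internal standard and measured by LC-MS or GC-MS, with saponification if total palmitate is wanted. Evenly depositing palmitate-d31, whose mass lies beyond the carbon-13 envelope, would also help correct the images. Within-pixel labeling fractions are much safer to compare because the response factor cancels.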